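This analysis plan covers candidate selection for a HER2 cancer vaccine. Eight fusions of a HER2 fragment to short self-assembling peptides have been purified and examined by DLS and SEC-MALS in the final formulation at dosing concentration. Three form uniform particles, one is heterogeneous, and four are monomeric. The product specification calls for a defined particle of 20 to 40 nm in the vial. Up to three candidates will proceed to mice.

Advance only constructs that meet the particle specification. We will confirm diameter and uniformity by DLS on independent preparations, and estimate subunit number by dividing the SEC-MALS molar mass by the mass of one chain. Passing constructs must also have acceptable purity, solubility and yield, and retain binding to a conformation-sensitive HER2 antibody. The heterogeneous and monomeric constructs will be excluded.

A size requirement can mislead when the goal is simply the strongest antibody response, because an apparently monomeric peptide fusion may still outperform unfused antigen. Here the product itself must be a defined particle, and sizing was performed under the conditions in which that requirement applies. A monomer would be unacceptable however well it immunized. No receptor dissociation or lymph node imaging experiments are therefore planned to reconsider excluded constructs.

Each qualifying particle will be compared with the identical HER2 fragment, unfused, at matched dose and adjuvant. We will report antigen titers, functional inhibition by sera and anti-scaffold titers, and select the lead on those results.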